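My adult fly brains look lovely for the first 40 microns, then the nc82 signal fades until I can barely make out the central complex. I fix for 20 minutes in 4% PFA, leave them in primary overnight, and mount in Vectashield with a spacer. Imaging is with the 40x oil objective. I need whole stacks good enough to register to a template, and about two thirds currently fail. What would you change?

I'd lengthen the antibody incubations first. nc82 penetrates slowly, and one night commonly gives a bright shell with a dim centre. Keep your fixation, wash and block in PBS with 0.5% Triton, adding 5% goat serum for the block, then use nc82 supernatant at about 1:30 for four hours at room temperature and two to three days at 4°C, rocking. Give the secondary two to three days too, and strip off the tracheae and air sacs during dissection.

The other likely contributor is refractive index mismatch. Vectashield is about 1.45 and oil about 1.52, so the image dims and blurs with depth. Equilibrate brains in mountant overnight, and use a glycerol or silicone objective if available. Otherwise, postfix, dehydrate through ethanol, clear in xylene and mount in DPX, which matches oil well. You'll need to immunostain any GFP for that.

To tell the two apart today, cut a stained brain through the middle and image the cut face. A centre that is still dim means poor penetration, while a bright one points to optics.

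For any remaining fade, ramp laser power with depth and use an Alexa Fluor 568 secondary, which scatters less than green. A 20x objective with 1 micron steps is usually enough for registration. Try ten brains before committing a whole batch.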